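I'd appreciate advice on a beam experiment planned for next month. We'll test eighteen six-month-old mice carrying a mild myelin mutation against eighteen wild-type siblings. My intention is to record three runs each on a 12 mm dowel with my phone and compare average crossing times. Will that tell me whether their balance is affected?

A crossing time is produced whenever a mouse reaches the far end, whether it steps upright or pulls itself along. In at least one line with mild impairment, mice often crawl at close to walking speed, leaving the averages looking normal. Yours could do likewise.

Add 10, 8 and 6 mm dowels, as one size can miss the difference. After two days of practice, record three runs on each. Have a blinded colleague sort all runs into walks, crawls and failures using rules agreed in advance, then compare genotypes on each mouse's share of runs walked per dowel. Collect times and hindlimb slips as well.

Experience varies among labs: crawlers can also be slower or slip more, and sometimes only the narrowest beam shows anything. Check on each dowel whether your crawls take longer than walks and whether mutants lag. Crawling most likely signals poor coordination, though fear, motivation or build may be involved, so assess weight, strength and gait before using that label. If times match but mutants walk less, report walking success as a main result.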